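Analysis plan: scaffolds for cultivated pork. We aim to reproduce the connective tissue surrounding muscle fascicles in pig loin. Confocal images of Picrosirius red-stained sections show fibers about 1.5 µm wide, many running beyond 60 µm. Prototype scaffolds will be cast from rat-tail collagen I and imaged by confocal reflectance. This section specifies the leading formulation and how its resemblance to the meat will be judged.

The primary candidate will be crowded with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, approximately 200 mg/mL, which promotes long, thick bundles. We will combine equal volumes of neutralized 2.25 mg/mL collagen and 400 mg/mL PEG in PBS, incubate for one hour at 37 °C, and wash twice. Gelation at 4 °C is expected to undershoot the target. Larger PEG at equal occupancy should yield shorter, thinner fibers, possibly through viscosity, and uncrowded gels the finest. Because supporting evidence is limited, identical ridge detection on scaffolds and loin will decide acceptance.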